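Dear student,

A treatment can wreck most of a thing and still leave enough for an instrument to read. Alkali pulls DNA strands apart, so it ought to defeat sequencing preparations that need them paired. Yet certain alkaline extracts of tuberculosis cultures sequence well after cleanup. Enough DNA survives or pairs again, though nobody knows how. Now consider your plan.

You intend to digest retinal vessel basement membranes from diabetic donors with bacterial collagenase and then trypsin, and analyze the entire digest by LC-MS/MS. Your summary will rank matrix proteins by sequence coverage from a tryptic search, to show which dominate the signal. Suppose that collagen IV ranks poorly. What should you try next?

You will be tempted to blame the step that damages your target and replace it, just as one might abandon alkali without measuring what remains. Collagenase is your alkali, and the compact NC1 domains are probably your usable remainder. A few intense peptides cover little sequence, so your ranking would understate the signal and prompt a needless new protocol.

After both enzymes, collagen IV is still a leading component by peak area, at roughly 13–21% of the matrix total. Keep your search, sum the areas of its chains, and divide by total matrix area, excluding cellular contaminants. Check that α1 is about twice α2. If the share is also low, inspect dissolution and the NC1 peptides before changing enzymes.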